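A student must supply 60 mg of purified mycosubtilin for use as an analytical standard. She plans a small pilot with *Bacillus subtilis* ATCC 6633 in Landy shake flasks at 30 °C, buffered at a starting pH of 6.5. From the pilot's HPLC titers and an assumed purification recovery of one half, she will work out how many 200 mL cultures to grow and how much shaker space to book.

A hasty estimate could call for about six times too many flasks, if the pilot buffer were picked from a pKa table.

**Question 1. How could an accurately measured titer give such a wasteful booking?**

The table points to MES, and MES suppresses mycosubtilin production in this system. At 100 mM, it yields around a sixth of what 100 mM MOPS yields. Correcting the pH would not remove the problem, because the reagent inhibits even when pH is fixed. It remains unsettled whether the compound itself or an impurity is to blame. Extra replicates would only measure the suppressed titer more precisely.

**Question 2. How should she run the pilot?**

She should dissolve 20.9 g of MOPS free acid per liter of Landy medium, omit MES, and adjust to pH 6.5, a more productive start than pH 7.0. Replicate pilot cultures should have the same flask size, fill and shaking as the production cultures. A pH drift of a little under one unit is normal.

She should then follow mycosubtilin and surfactin separately past 48 hours. Mycosubtilin persists during stationary phase in this medium, whereas surfactin rises sharply after about two days and may become the larger component. A combined lipopeptide figure would therefore overstate her supply. The two curves offer a practical way to choose a harvest with plenty of product and a manageable amount of surfactin.

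**Question 3. How does she turn the result into a booking?**

The flask count is N = M / (C × V × R), where M is the required mass, C is the mycosubtilin titer at harvest, V is the culture volume and R is the fractional recovery. With C in mg/L, N = 60 / (C × 0.2 × 0.5) = 600 / C. She should insert the measured MOPS titer, round up, and book that many places for cultures in the same medium.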